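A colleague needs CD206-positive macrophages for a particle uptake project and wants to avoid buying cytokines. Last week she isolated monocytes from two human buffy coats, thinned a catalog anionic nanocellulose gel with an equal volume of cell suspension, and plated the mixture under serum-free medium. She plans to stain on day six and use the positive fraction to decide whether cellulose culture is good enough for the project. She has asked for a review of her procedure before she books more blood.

The most important change is the gel. Catalog "anionic" cellulose is usually carboxylated, and the identity of the charged group strongly affects CD206 induction. At similar stiffness and substitution, expect roughly four in five cells to turn positive with phosphate, half as many with carboxylate, and a quarter with sulfate. She could reject cellulose simply because she bought the wrong kind. Her equal-volume mixing also halves the solids and softens the gel. She should repeat the culture as follows.

1. Obtain 0.5% (w/v) phosphorylated wood nanofibrils carrying about 0.84 mmol/g of phosphate.
2. Autoclave at 121°C for 15 minutes, and let the gel cool.
3. Mix one volume of 10× PBS into 19 volumes of gel with a positive-displacement pipette.
4. Mix one volume of concentrated cells into 20 volumes of that gel, settling the density in a pilot.
5. Dispense 40–50 µL per well of a 96-well plate.
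6. Overlay to 200 µL total with serum-free MammoCult containing 10% proliferation supplement, glutamine, antimicrobials and 4 µg/mL heparin.
7. Add 100 µL of medium on day three.
8. On day six, measure viability, the CD206-positive fraction and fluorescence intensity, alongside unstimulated and M-CSF/IL-4 controls from each donor.

If she keeps the old gel for comparison, she should adjust solids to match storage modulus at 37°C. She should also check survival with a dead-cell dye, because ATP can fall without extra death.

The evidence rests on few donors and one phosphorylated material, so each new supply needs checking against those controls. Expect the cells to lack CD163 and release more IL-1β than cells on plastic, which matters if she needs conventional M2a macrophages. Finally, her uptake assay needs a competition control, since CD206 staining does not prove that particles enter through that receptor.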